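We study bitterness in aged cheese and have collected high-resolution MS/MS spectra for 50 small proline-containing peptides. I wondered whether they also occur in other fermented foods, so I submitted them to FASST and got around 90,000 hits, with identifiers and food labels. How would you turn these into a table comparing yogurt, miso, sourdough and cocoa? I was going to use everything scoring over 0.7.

Rescore every hit against its original, unfiltered spectrum before you tally any foods. Pull the scans through a spectrum resolver and put aside those that fail. Match peaks one-to-one within 0.02 Da, scale intensities consistently, and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²). The top uses matched peaks, while the bottom uses all of them. Start by requiring more than 0.7 and at least three shared ions, and inspect borderline or sparse cases yourself.

This matters because your current scores come from simplified spectra. Your peptides may share a dominant proline fragment with many others, while the peaks that distinguish them go unseen. Overcounting can reach roughly tenfold, which occasional mirror plots cannot repair. Your own loss may differ, so record it peptide by peptide.

Afterward, search your references against established libraries and report the share of surviving hits whose query also matches an isomer or another structure, as a minimum estimate of ambiguity. Then count samples per food and check for instrument effects. Verify important matches with standards, and read zeros as "not detected."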